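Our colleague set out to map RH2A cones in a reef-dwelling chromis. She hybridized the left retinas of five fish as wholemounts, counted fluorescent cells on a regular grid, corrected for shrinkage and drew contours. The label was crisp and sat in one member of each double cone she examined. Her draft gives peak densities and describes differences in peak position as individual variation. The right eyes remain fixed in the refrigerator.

The stored eyes should be counted before these conclusions stand. Hybridized wholemounts can give low, irregular densities, probably because photoreceptors detach during processing. Her wandering peaks may just mark the best-preserved areas, and shrinkage correction does nothing about absent cells.

Her existing slides are valuable for assigning the opsin. She should check fluorescence against brightfield across the whole retina, confirming that virtually every intact double cone has exactly one RH2A member.

If that holds, RH2A density equals pair density. She should mount the right retinas unhybridized, photoreceptors upward, and count pairs with an optical fractionator at roughly 200 systematic random sites, seeking a coefficient of error under 0.1. Dividing by frame area and smoothing with a Gaussian kernel matched to the grid gives the maps to publish.

Some of her original maps may prove sound, since the shortfall varies and is not well characterized. Regional ratios of labelled to morphological density will help show which, and she should inspect each dip in brightfield for holes in the mosaic.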